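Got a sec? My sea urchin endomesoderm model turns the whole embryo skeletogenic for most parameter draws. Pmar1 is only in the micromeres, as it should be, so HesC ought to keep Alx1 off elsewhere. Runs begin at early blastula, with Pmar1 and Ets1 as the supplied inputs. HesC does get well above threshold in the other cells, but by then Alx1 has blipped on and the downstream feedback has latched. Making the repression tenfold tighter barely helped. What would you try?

My bet is the initial conditions. If HesC starts at zero while Ets1 is already available, Alx1 gets a head start, and tighter repression can't help before the repressor exists. In the embryo, hesC is already being transcribed during cleavage.

Start HesC mRNA and protein at their Pmar1-free steady states in the non-micromeres, solved separately for each draw. Leave them at zero in the micromeres, and start Alx1 and its targets off everywhere. Rerun the same draws and report both success fractions, since starting nearer the target makes the task easier. If that rescues them, keep it, or begin in cleavage with Ets1 activity ramping up after HesC. Check that the micromeres still turn on Alx1.

If it still latches, look for basal Alx1 production that escapes repression. HesC should multiply the whole production term, so that it also vetoes feedback onto Alx1. Failing that, raise the feedback threshold or add a translation step so that commitment requires sustained Alx1.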